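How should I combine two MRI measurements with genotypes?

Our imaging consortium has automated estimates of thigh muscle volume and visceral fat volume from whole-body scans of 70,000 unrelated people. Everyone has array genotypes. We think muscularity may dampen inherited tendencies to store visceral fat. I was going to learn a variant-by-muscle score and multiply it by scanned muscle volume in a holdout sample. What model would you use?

I would put genetically predicted muscle volume in that product. Muscle volume is heritable, and fat could plausibly modify its genetic effects. The scanned value would then include g×fat for some genetic value g. Your interaction score would learn g, leaving you predicting fat from roughly g²×fat. That artifact survives replication and sandwich standard errors.

Run two scans in the training sample, adjusting for covariates. The first, fat ~ variant + muscle + variant×muscle, supplies weights for S_add and S_int. The second, muscle ~ variant, supplies weights for S_muscle. Standardize the scores in the holdout, verify that S_muscle predicts muscle volume, and test the product in:

**fat ~ S_add + scanned muscle + S_int + S_int×S_muscle + covariates.**

Next, redo both scans and the test with muscle as the outcome, allowing for two tests. A one-way result favors that direction only if the other test was reasonably powered, and it isn't causal proof.

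The substitution costs power and has mostly been assessed by simulation, so try simulated null and one-way interactions on your own genotypes first.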